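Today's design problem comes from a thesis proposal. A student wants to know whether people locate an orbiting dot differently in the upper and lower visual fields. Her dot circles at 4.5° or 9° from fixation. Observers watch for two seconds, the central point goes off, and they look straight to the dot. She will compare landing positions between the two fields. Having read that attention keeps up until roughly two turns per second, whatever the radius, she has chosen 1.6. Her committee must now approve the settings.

I would ask her to slow down considerably. She has borrowed a limit on attention for an experiment that measures eye movements. On her outer circle, expect saccades to cover only about three fifths of the distance, with more scatter and curved paths. We cannot say that observers see the dot there, because the trouble seems to lie in preparing the saccade.

Here is how she should choose. First, turn revolutions into degrees travelled per second: v = 2πRf, where R is radius and f is rate. That speed predicts gain, the fraction of the radius the saccade covers, as roughly 0.39 + 0.56 exp(−0.010v).

Second, name the smallest gain she can live with. Call it g, and solve for speed: v_max = −100 ln[(g − 0.39)/0.56]. Demanding 0.90 leaves her about 9°/s, while settling for 0.85 buys about 20.

Third, divide by 2πR. At 20°/s, she gets about 0.7 turns per second on the inner circle and 0.35 on the outer. Write this down: double the radius, halve the rate. If she wants identical rates, both get 0.35.

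Fourth, try it out, since these are starting values and the case for linear speed is only suggestive. She needs still dots, plus speeds either side of each ceiling, with the dot erased as the eye takes off to limit adaptation. Should she discard landings far inside the circle? No, those are the very errors she is checking for. She then refits, treating observers as random effects, tests for a leftover effect of radius, and corrects her ceilings.

Fifth, look at everyone's gain individually, and compare their peak velocities with a√amplitude, fitted to still dots. Points underneath reveal sluggish saccades.

Last, study direction apart from length. For a 12° orbit at up to half a turn per second, the eye aims where the dot was some 80 milliseconds before launch. At faster rates, people diverge. She can plan trial numbers using a directional standard deviation of about √[6.5² + (360f × 0.087)²] degrees.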